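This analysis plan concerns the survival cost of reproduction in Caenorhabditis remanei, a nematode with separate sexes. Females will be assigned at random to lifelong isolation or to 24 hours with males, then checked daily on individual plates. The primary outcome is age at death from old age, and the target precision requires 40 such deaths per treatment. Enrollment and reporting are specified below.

We will provisionally enroll 40 / 0.40 = 100 females per treatment, excluding failed matings. A conventional 10% allowance could fall far short, because spermless C. elegans fog-2 females may yield only 40–45% age-related deaths. Unmated, upwards of half can suffer vulval rupture, with negligible desiccation. Briefly mated, they rarely rupture, but around half hatch progeny internally. Evidence across laboratories is mixed and our species may differ, so a pilot observed through its final death will set the actual divisor. We will report exclusions by cause and repeat the analysis counting rupture and hatching as deaths.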